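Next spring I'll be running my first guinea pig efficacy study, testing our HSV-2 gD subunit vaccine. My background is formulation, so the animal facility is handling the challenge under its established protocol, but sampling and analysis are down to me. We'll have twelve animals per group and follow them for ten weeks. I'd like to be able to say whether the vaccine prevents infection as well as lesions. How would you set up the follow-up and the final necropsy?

I'd pair lesion scoring with three measures of infection: vaginal shedding, antibodies to a nonvaccine antigen, and latent DNA in the ganglia. gD vaccines often prevent lesions without preventing infection, so define protection from detectable infection beforehand as being negative on all three.

Bleed before vaccination, just before challenge, around day 28 and at termination. Measure gD binding and neutralizing antibodies, and test for seroconversion to gG2 or another nonvaccine antigen, validating the assay with your infected controls. Score lesions blind, daily for 14 days on the facility's usual 0 to 4 scale, recording weight, urinary retention and hindlimb weakness. Continue daily scoring for recurrent lesion days through week ten.

Take vaginal swabs on days 1, 2, 3, 5, 7 and 10, splitting each for plaque assay and qPCR before storage at minus 80°C. Early DNA may be leftover inoculum, so infectious virus from day 2 onward is better evidence. Recurrent shedding is intermittent, so swab daily for about three weeks, say days 28 to 49, for qPCR. Score before swabbing, which can irritate the skin.

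At necropsy, collect lumbosacral dorsal root ganglia, adjoining spinal cord and genital tract. Take neural tissue first with clean instruments for each animal, and snap freeze it. Practise on spare carcasses, because the sacral ganglia are tiny. Run replicate qPCRs against a target outside gD, with a guinea pig reference gene, extraction blanks, naive tissue and a stated detection limit. Arrange the same collection for animals reaching humane endpoints, and keep them in the analysis.

If you want T cell assays, keep viable spleen and draining node cells and include peptides from a nonstructural viral protein, since a quickly controlled infection may leave only T cell memory. This is exploratory for HSV-2, so check it against infected controls and vaccinated, unchallenged animals. Report animals positive only on this test separately from both infected and wholly negative ones.

Include an adjuvant-only group, and expect to lose some before the recurrent phase. Analyse by animal, since repeated swabs aren't independent. Twelve per group detects only large differences, such as eleven infected versus four by Fisher's exact test. Even zero of twelve leaves an upper 95% confidence limit near 26%, so make disease your primary endpoint and describe negative animals as having no detectable infection.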